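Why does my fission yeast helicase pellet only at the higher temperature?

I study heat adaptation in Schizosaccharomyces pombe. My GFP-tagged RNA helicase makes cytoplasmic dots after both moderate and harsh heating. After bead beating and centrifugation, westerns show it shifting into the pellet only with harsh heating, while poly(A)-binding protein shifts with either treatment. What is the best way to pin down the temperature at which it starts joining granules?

Most people would run a finer temperature series with the same extraction. That may only locate the temperature at which the association becomes tough enough to survive lysis. Proteins can leave mild-stress foci in the extract even while poly(A)-binding protein sediments, and your dots already suggest earlier recruitment.

Instead, stabilize the cells' contents before breaking them. At each temperature, including your unheated control, process half the culture as before. Immediately bring the rest to 1% formaldehyde, leave it in ice water for an hour, and stop the reaction with 0.1 M glycine. Wash, lyse cold, and spin for 10 minutes at 2,000 × g. Spin that supernatant for 10 minutes at 10,000 × g. Give both resulting fractions 20 minutes at 95°C in sample buffer.

Look for a pellet-to-supernatant ratio exceeding that of fixed, unheated cells. Dots accompanied by enrichment only after fixation suggest a fragile association. These conditions have limited support even in budding yeast, so verify that pyruvate kinase stays soluble. If it sediments, fix less and look for unbroken cells.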